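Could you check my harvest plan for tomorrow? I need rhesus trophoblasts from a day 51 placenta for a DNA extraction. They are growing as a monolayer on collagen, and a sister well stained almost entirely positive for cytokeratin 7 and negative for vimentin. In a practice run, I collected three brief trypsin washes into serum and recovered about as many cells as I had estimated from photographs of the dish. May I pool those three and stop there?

Yes, pool them and stop. Early harvests can mislead when mild trypsin is working through pieces of young rhesus villi, where the useful trophoblasts may emerge mainly from the fourth round onward. Your cells are already an isolated, characterized monolayer, so there is no undigested tissue holding back a better population. Harvest as usual, neutralize with serum, and glance at the dish under the microscope to confirm that the cells have lifted. Then combine the washes, pellet and rinse the cells, and extract the DNA. Further rounds would gain you nothing.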